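Capillary levelling measures a polymer's viscosity from how quickly a step in a film smooths out. If the film slips on its coating but the equations forbid slipping, the extra speed is credited to a runnier liquid.

NMR relaxation fits estimate how much protein has bound a partner. Forcing free and bound protein to share a signal decay rate, when the bound rate is higher, shrinks the estimated bound fraction. Both fits pay for a false constraint with another parameter.

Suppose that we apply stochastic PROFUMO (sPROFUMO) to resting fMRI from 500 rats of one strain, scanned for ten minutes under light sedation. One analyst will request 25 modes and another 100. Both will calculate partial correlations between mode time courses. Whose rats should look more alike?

Again, part of the model is dictated in advance, and the rest must adjust.

| Case | Constraint | Omitted | Affected estimate |
|---|---|---|---|
| Film | No slip | Sliding | Viscosity |
| NMR | One rate | Faster bound decay | Bound fraction |
| Rats | Few modes | Possibly subnetwork signals | Edges |

The first analyst risks mistaking spurious edges for differences between rats.

Tentatively, expect greater likeness at 100. In large human cohorts, sPROFUMO connectivity becomes sparser and far more consistent at 100–150 modes, even with short scans, probably because subcomponents get their own time courses while broad networks remain. To test this in rats, compare between-animal correlations of the z-transformed edges. First, however, count each fit's non-empty, non-artefactual modes, because classic PROFUMO can keep just 40 or so, and a change of version may not rescue the rest.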